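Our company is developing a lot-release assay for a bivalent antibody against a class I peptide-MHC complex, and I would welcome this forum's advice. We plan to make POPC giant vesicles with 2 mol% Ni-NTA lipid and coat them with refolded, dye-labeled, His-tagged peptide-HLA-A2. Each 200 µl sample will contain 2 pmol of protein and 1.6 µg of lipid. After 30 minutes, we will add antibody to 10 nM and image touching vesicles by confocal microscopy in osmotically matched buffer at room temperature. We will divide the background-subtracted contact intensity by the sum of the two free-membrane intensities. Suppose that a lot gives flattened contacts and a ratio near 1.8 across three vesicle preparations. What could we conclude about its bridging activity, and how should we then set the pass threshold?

Your normalization is sensible: two membranes that merely touch should give a ratio of 1, so 1.8 suggests that protein accumulates at the contact. The question is whether the antibody put it there.

Matched osmolarity does not prevent flattening, since any vesicle with spare membrane can flatten when it adheres. Unresolved membrane overlap is already covered by your denominator. Dye polarization can bias intensities, but comparing similarly oriented membranes largely removes that effect. Antibody saturation also seems unlikely to abolish bridging, because 2 pmol in 200 µl is 10 nM antigen, comparable to your antibody concentration.

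The coating is harder to dismiss. Your 1.6 µg of lipid at about 760 g/mol is 2.1 nmol, of which 2% is 42 pmol of Ni-NTA, with about 21 pmol facing outward. That is roughly 21 ÷ 2 ≈ 10 sites per protein, so many remain free. A protein anchored by its tag could therefore bind nickel on a neighboring vesicle through surface histidines, which HLA-A2 has in abundance. A hydrophobic dye could likewise insert into the opposite bilayer, and any partly unfolded protein could add stickiness.

These are inferred risks, but weak interactions add up between closely apposed membranes. They could both flatten contacts and concentrate labeled protein there, reproducing your whole signal without antibody. Three preparations would not exclude this, because all share the same chemistry.

I would therefore read 1.8 as reproducible adhesion with protein enrichment, compatible with bridging but insufficient to establish it or set a threshold. Antibody bridging is plausible, but I cannot confidently predict how much of the signal it explains.

First, run the same coated vesicles with formulation buffer alone and with monovalent Fab at matched binding-site concentration, which is 2 × 10 = 20 nM. If these also show enrichment, change the anchoring or labeling before proceeding. Second, once intact antibody clearly exceeds those controls, titrate a reference lot alongside deliberately degraded material. Set the pass limit as baseline-corrected potency relative to that reference, using between-preparation variability, rather than as a fixed ratio near 1.8.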